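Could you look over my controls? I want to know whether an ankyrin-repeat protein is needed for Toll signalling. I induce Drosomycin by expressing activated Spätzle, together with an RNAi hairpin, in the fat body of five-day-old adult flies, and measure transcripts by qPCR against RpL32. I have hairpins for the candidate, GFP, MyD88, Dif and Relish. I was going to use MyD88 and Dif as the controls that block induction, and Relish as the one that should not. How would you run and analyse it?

Your controls are suitable, so go ahead. Relish makes a poor negative control when Spätzle induces a Drosomycin reporter in S2 cells. There, the response can need both Relish and Dorsal, and pathways have to be separated upstream, with MyD88 against Imd or Kenny. You are working in adult flies, where Dif is the main Toll effector, and that cell culture requirement should not be carried over.

1. Set up all five hairpins with the same driver and Spätzle transgene. Add GFP hairpin flies without Spätzle to establish the baseline. Match age, sex and temperature, and collect independent biological replicates.

2. Measure each hairpin's target transcript. A control that leaves Drosomycin unchanged is informative only if the silencing worked.

3. For each sample, calculate R as Drosomycin relative to RpL32. With both primer pairs near full efficiency, R = 2^(Ct of RpL32 − Ct of Drosomycin). Percent activity is then 100 × R(knockdown) / R(induced GFP).

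4. Inspect the controls first. MyD88 and Dif silencing should move expression towards baseline, while Relish silencing should leave most of it. Labs have had mixed results even within S2 cells, so confirm the pattern in your own material and take effect sizes from there.

5. Show that the Relish hairpin is functional by checking that it reduces Diptericin induction after an E. coli challenge.

6. Read the candidate in the usual way. If silencing it lowers Drosomycin induction and the controls behave, it is likely to support the Toll response. Repeat with a second, non-overlapping hairpin to guard against off-target effects.

7. Finish by measuring several target genes, with and without infection, in flies lacking the Spätzle transgene. One knockdown can move different antimicrobial genes in opposite directions, so the conclusion should rest on more than Drosomycin.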